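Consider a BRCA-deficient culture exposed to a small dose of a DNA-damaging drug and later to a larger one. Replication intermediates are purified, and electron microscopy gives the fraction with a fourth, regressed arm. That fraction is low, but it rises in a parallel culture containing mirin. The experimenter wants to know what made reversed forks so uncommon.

A micrograph records only surviving structures. In a simple steady state, their abundance is R = F/(s + d), where F is the formation rate and s and d are rate constants for restart and degradation. Small F and large d both lower R.

Reading mirin rescue as degradation assumes that the drug changes only d. However, MRE11 also acts on the gap-forming repriming pathway, which competes with reversal. Mirin reduces detectable gaps and may raise F by redirecting forks. Redirection is unproven, but its possibility leaves two unknowns, requiring two separate measurements.

To assess d, label matched cultures with IdU for 20 minutes, then CldU plus drug for 60 minutes. Measure IdU shortening on two-color fibers, using the challenge alone as a positive control.

To assess F, minimize d without mirin by using isogenic BRCA-proficient cells. Compare their reversal with and without the pre-dose, and score internal daughter-arm gaps throughout.

Short tracts and low reversal, both corrected by mirin, indicate large d. Intact tracts, more gaps and reduced reversal in proficient cells support small F, although short resection escapes fibers.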